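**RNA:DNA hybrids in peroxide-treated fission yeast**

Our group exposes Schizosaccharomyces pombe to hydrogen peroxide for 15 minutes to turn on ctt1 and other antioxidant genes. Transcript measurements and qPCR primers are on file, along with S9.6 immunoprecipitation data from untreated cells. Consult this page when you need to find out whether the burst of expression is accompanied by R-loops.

1. Choose crosslinked RNase H1 immunoprecipitation (R-ChIP). S9.6 capture from purified DNA (DRIP) sees only hybrids that outlast extraction. Those at abruptly activated genes can go undetected, probably through instability, even when a constitutive locus scores well.
2. Grow a strain with regulatable FLAG-tagged RNase H1 and an empty-vector strain, each with and without peroxide. Limit expression, because the enzyme degrades what you are measuring.
3. Add formaldehyde to 1% directly to the flasks for 10 minutes, then quench with 0.27 M glycine. This matters most, as it records binding before harvesting disturbs it.
4. Lyse, sonicate and set aside 2% as the reference input. Recover complexes on anti-FLAG beads, wash, reverse crosslinks and purify the DNA.
5. Estimate percent input by qPCR as 2 × 2^(Ct_input − Ct_IP). Require ctt1 to exceed untreated, intergenic and treated empty-vector values, because busy genes give spurious enrichment.
6. Run DRIP alongside at first, since the benefit is unproven for this system. Binding is indirect evidence, so also check whether any linked phenotype weakens with RNase H1 overexpression.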